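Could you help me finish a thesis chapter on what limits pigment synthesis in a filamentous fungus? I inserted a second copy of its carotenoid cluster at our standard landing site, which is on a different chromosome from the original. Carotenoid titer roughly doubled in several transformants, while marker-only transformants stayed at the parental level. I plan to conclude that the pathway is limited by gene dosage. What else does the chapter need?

It needs a strain carrying its only cluster at the landing site. Your insertion changed both the number of copies and their environment, and the marker control cannot distinguish those effects. In Streptomyces, one relocated cluster can equal two copies or bring no benefit. That evidence is narrow and inconsistent across labs, so test whether it applies to your fungus.

Delete the native region covered by your construct, including any regulators, and confirm that carotenoid production ends. Put the same parent-derived construct into this mutant and the parent, then verify copy number and junctions. Grow several independent transformants of each with the parent and marker control under identical lighting.

Compare the titer distributions for marker-only (E), relocated single-copy (R) and two-copy (D) strains. Relocation contributes R − E, and retaining the native copy contributes D − R. Your conclusion is supported if only D rises. If R reaches D, relocation is enough, although precursors could limit both. A value between them suggests a shared contribution. Transcript levels alone cannot decide this. Without the new strain, your chapter should leave both explanations open.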